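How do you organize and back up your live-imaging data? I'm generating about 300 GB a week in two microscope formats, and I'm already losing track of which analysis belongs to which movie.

Give every movie a permanent ID and make every analysis output carry it. I'd set things up like this:

1. Name movies by date, experiment and position, such as 20250314_E042_P03, and keep one spreadsheet row per movie with its sample, condition, microscope and path.
2. Give each experiment raw and analysis folders. Keep raw files read-only in their native formats to preserve metadata. Rename only the enclosing folder for multi-file datasets, since renaming files can break their links.
3. Save each analysis run in a new dated folder containing its input IDs, settings, regions and script version. Keep code in Git.
4. Keep three copies, ideally on an institutional server with snapshots, a separate local device and an off-site archive. Budget about 16 TB per year for each.
5. Automate nightly copying with rclone or rsync, without propagating deletions. Verify checksums before clearing the microscope computer, and test a restore quarterly.

Fiji's Bio-Formats will probably read both formats, so convert only when needed, using OME-TIFF for sharing or OME-Zarr for very large movies. If your institute runs OMERO, it is better than a spreadsheet once several people share the data.

Start with this week's experiments, then work backwards only through those headed for a paper. Putting the movie ID in every results row makes any odd data point easy to trace.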